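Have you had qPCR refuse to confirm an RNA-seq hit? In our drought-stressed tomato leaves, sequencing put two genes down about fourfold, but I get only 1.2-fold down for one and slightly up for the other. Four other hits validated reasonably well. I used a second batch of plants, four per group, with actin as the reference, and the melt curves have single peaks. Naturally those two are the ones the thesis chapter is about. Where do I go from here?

It's a common problem, and my best bet is that these two genes responded differently in your second batch, since drought responses depend heavily on severity, leaf age and time of day. The four validated hits argue against a general qPCR failure.

1. Run your assays on the original sequenced RNA, if any remains. A fourfold drop there points to a batch difference, while no drop points to the measurements.
2. Inspect the per-sample counts and alignments today. Low counts, one outlier or ambiguous mapping could mean the original hits were weak. If the libraries were stranded, also look for antisense reads over your amplicons, since ordinary qPCR counts both strands and could miss a drop in one.
3. Check that your primers target the exons that changed, and sequence the products, because a single melt peak can hide a paralogue or unchanged isoform. Redesign if necessary, aiming for 90 to 110% efficiency.
4. Add two references, such as CAC and TIP41, and check their stability. Actin falling under drought would mask decreases, so suspect it particularly if your validated hits all went up.

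If the batches differ, grow six to eight plants per group and sample two or three stages of drought, matching leaf position and harvest time. Measure relative water content and a marker such as TAS14 to compare stress levels.

Should the decrease still not repeat, report both experiments and build the chapter around the responses that held up.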